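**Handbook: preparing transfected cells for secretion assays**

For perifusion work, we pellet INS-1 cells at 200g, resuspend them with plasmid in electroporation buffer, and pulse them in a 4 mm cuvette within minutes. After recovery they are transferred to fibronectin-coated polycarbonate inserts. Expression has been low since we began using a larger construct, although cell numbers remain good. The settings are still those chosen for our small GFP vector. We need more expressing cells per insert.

Optimise the cuvette conditions in the ordinary way. Membrane chemistry limits delivery when cells are spun onto nanopores and promptly pulsed through them. In that arrangement polycarbonate performs poorly and alumina helps, probably by speeding adhesion and sealing. Here the cells are pulsed in suspension and meet the insert only afterwards, so coating it with alumina would not increase DNA entry.

1. Check the purity and integrity of the new plasmid, because degraded or contaminated DNA expresses poorly.
2. Run the small GFP vector alongside it to confirm that the cells, buffer and instrument still perform normally.
3. Test a few DNA amounts, since the same mass of a larger construct contains fewer copies.
4. Vary voltage and pulse length one at a time, because settings suited to a small vector may not suit a large one. Include cells pulsed without DNA to reveal electrical damage.
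5. Plate equal numbers on the usual inserts. At 48 hours, choose the condition with the most living, expressing cells, since a high percentage can conceal heavy losses.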